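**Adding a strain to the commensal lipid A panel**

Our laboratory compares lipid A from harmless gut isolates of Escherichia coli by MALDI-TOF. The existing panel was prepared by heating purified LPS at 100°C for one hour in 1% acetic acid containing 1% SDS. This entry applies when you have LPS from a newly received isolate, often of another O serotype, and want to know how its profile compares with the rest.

1. **Budget spare LPS and up to two additional days.** Success with the panel does not guarantee release from another strain, which could take about four times as much acid, SDS and time. That figure rests on little evidence, and serotype alone cannot identify a resistant strain.
2. **Pilot the usual recipe beside a proven panel member.** This separates a resistant isolate from a faulty reagent or heating block.
3. **Always inspect cleavage on a silver-stained SDS-PAGE gel.** Run equal quantities of heated and untreated LPS, plus one-tenth as much untreated LPS. A leftover ladder dimmer than the one-tenth lane implies about 90% cleavage or better. This step matters most, because MALDI largely overlooks intact LPS and can give an excellent spectrum of an unrepresentative fraction. With rough LPS, track the intact band or use thin-layer chromatography.
4. **Increase the strength in stages if the ladder stays.** Bring acid and SDS to 2% each, hold at 100°C, and collect a gel aliquot every hour for four hours. Repeat at 4% each if needed. The time course shows the earliest point at which you can stop.
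5. **Commit the bulk sample to the gentlest conditions that erase the ladder.** Overtreatment degrades lipid A, so strains that passed the pilot stay on the usual recipe.
6. **Cross-check any stronger treatment.** Heat a separate LPS preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours. A matching spectrum makes a quirk of one batch or method less likely.
7. **Screen for damage.** Losses of 80 Da (phosphate), 131 Da (aminoarabinose) or acyl chains can mimic strain differences. Process the proven strain at both strengths, because two acid methods may share artifacts.
8. **State each strain's conditions with its spectrum.** Readers need them to judge whether a difference is biological.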